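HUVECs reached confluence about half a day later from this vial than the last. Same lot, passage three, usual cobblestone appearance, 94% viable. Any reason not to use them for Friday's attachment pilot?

No, go ahead and use them. Half a day is well within normal variation between vials, and a small difference in the number of cells frozen, recovered or seeded would account for it. Passage three, normal cobblestone morphology and 94% viability are all reassuring.

For Friday, seed at your usual density and judge readiness by the monolayer, since exposed plastic or coating can distort attachment counts. A lag after thawing usually disappears by the next split, so you probably won't need to adjust anything. If the schedule is tight, plate half a day earlier or seed about 20% more cells.

Have a look on Thursday, including the well edges, so that you know they have closed up before any overnight stimulation.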